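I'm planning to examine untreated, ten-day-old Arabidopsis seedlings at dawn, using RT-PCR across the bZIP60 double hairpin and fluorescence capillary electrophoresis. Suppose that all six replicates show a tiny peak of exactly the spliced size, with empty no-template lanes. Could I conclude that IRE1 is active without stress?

Your argument assumes that a reaction leaves an unusual substrate's form intact. When it doesn't, the new form appears every time, so replication offers no protection. Chemists meet this when hot, basic radiolabelling conditions convert an amino acid ester into its mirror image.

Your susceptible material is unspliced cDNA, and anything short made from it would be mistaken for basal IRE1 activity. PCR does produce such a peak from unspliced bZIP60, probably because of the hairpins, and it could explain your entire signal.

Run genomic DNA replicates at comparable unspliced input, with identical cycling, and subtract their peak. If the unspliced signal saturates, report corrected copies against spliced RNA standards. Unless samples exceed the background mean by three standard deviations, write "no splicing detected above background."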